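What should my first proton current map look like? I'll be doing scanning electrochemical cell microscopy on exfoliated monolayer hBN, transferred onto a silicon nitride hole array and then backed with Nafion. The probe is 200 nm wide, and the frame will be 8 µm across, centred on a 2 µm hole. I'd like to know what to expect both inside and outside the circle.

Best answer: You have a permeable skin over a stencil, and the image copies the stencil only where the two lie in contact. Raised parts of the skin can form passages to an opening, spreading the signal beyond its outline.

Coating wrinkles hBN, so if you expect only a bright disc, you could mistake real features for leaks.

Expect an active disc on a background near 10 fA, possibly crossed by lines micrometres long and about as wide as your meniscus. Wrinkles connected to a hole can conduct over intact substrate, probably because water lies beneath them. Reports are scarce, so you may see none. Get atomic force height and adhesion images after coating, including holes outside your frame, and trace each line along its ridge. Suspect damage when there's no link to any hole, and take your blank from flat support away from wrinkles and rims.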